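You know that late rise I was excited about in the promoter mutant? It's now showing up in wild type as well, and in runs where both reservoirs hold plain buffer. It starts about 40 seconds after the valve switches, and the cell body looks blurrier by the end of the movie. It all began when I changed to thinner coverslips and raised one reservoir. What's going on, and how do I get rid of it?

This is almost certainly focus drift. Raising one reservoir makes the pressure change when the valve switches, and the thinner coverslip flexes more, moving the cell out of focus. The delay probably reflects the chip or worm slowly settling.

Level the two liquid surfaces, match their flow rates, and return to the original coverslips, usually #1.5. To confirm, refocus at the end of a buffer-only run, which should bring the signal back toward baseline. Then undo each change separately while imaging fluorescent beads. If drift persists without switching, clamp the chip, slacken the tubing, let the microscope warm up, and use focus lock if available.

Treat the late rise as an artifact, and repeat the mutant comparison once buffer-only runs are flat, since defocus is hard to correct afterward.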